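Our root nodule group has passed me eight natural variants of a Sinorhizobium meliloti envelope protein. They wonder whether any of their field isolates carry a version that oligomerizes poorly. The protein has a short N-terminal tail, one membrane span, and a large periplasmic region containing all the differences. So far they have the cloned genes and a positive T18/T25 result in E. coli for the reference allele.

My first instinct is to swap each whole gene into their vectors. But would a poor binder actually turn pale? With the anchor attached, it could look just like the reference, and I would wrongly call the variation harmless.

So the main constructs must lose their tail and membrane span, and carry no export signal. I want the entire periplasmic region sitting in the cytoplasm. That only makes sense if it folds without periplasmic disulfides or cofactors and the span does not drive assembly, so I will look into those points first.

Each variant then gets paired with itself, using N-terminal T18 and T25. The shortened reference must be strongly blue beside empty vectors, or I will switch to crosslinking the whole protein. A pale variant that looks intact on a blot becomes a candidate, however blue its anchored version is alongside.

This approach rests on plate results from a different protein. Before reporting, I will crosslink full-length versions of both pale and blue variants in cells to see whether they agree.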